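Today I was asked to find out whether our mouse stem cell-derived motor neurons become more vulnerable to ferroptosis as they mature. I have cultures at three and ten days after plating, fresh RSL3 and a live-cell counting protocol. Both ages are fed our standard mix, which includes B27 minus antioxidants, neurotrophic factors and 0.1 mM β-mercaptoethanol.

Sharing a medium won't make this comparison safe. If its β-mercaptoethanol protects both ages, I'll get two flat curves and learn nothing about maturation. RSL3 acting downstream of cystine uptake doesn't rule that out.

At each age I'll wash the thiol out of half the wells and leave it out of their drug solutions. Then I'll dose both halves for a day, from 2 µM to subnanomolar, dividing counts by matching vehicle counts. Other groups' experience is uneven, so the paired curves will show whether protection happens here. My age comparison will use the washed-out wells, assuming their controls stay healthy.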